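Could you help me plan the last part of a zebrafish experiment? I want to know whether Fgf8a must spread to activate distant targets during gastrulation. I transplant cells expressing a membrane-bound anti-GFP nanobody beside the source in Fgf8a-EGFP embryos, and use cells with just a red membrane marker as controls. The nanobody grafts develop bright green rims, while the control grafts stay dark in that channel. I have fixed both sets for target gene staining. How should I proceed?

Carry on with the nanobody grafts. I would consider switching to a receptor-based sink if the tagged ligand failed to collect on them, since tag recognition alone does not ensure trapping and an unchanged pattern would then be uninterpretable. The green rims, absent from your controls, show that Fgf8a is being caught. Stain both sets together, matching embryos for stage and for graft size and position. Measure how far expression extends from the source, blind to treatment, and compare the groups. A shorter range beyond nanobody grafts would support a requirement for spreading.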